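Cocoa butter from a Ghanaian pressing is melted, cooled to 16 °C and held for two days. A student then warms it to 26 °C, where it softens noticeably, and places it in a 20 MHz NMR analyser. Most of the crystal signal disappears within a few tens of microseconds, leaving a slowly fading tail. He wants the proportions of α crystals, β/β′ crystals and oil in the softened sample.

Proton signals add, but each phase contains varied environments, so each contributes a distribution of decays. Given only one β/β′ function, a free Gaussian can absorb leftovers as false α.

Therefore record the free induction decay plus CPMG echoes, and fit non-negative amplitudes over fixed grids. Confine α, exp[−½(t/T)²], to T = 11–13 µs. Give β/β′ both exp[−½(Bt)²]·sin(At)/(At), with A = 0.145–0.190 rad/µs and B calibrated near 0.063 µs⁻¹, and 17–45 µs exponentials. Add semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials.

Each class's amplitude share gives a semi-quantitative fraction, which diffraction should confirm.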